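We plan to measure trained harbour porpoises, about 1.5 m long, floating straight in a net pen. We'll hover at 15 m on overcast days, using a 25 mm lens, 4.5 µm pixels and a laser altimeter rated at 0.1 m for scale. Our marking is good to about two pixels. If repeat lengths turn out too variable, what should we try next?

Look first at how short a distance you are using to set the scale. A gauge that is off by a similar amount at any range does proportionally most harm close up, and extra detail cannot repair a wrong scale factor. Your gauge is the laser, so descending for a better view could widen the scatter and leave you blaming the porpoises.

For straight dolphins and similar equipment, lengths from 40–50 m are two to three times more precise than from 16 m, with little change in mean accuracy. The probable reason is that tilt and poor returns from water raise the effective height error to 0.3–0.4 m. I suspect the same for you, but it needs checking, and smaller animals favour somewhat lower flights.

Try climbing. The best height is about √(length × focal length × height error / (marking error × pixel pitch)), which comes to 38 m if your height error is 0.35 m. Moor a 1.5 m target and photograph it in separate hovers at 15, 25, 40 and 50 m, correcting for tilt and smoothing spurious readings. If height error dominates, the spread should fall and then level off. Work where it levels off, provided you can still see snout and fluke notch.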